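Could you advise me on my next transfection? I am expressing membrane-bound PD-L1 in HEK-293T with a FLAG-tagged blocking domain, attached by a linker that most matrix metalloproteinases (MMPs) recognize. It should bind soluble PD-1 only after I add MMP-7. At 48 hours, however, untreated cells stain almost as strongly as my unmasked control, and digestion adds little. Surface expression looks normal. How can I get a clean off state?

Your cells may be removing the mask. HEK-293T expresses MMP-2, -11, -15, -16 and -17, enough to activate a linker like yours almost completely. Marimastat will probably leave residual binding, so plan on knockouts if you need complete masking.

1. Substitute a length-matched 3C linker. If untreated staining disappears, suspect host cleavage. If it persists, improve the mask.
2. For host cleavage, electroporate Cas9 with three guides against each of the five genes. Sort single cells and sequence every locus, allowing at least several weeks.
3. Confirm that your clone produces unmasked PD-L1 as well as the parental line does.
4. Transfect at about 70% confluence, switch to Opti-MEM at 24 hours, and harvest at 48 hours.
5. Normalize staining to expression and calculate (undigested − mock)/(unmasked − mock). This should match the 3C version, and MMP-7 should restore roughly full binding.

Support for this approach is limited, and other labs have had mixed outcomes, so also blot your undigested protein. A smaller PD-L1 band lacking FLAG reveals premature cutting.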